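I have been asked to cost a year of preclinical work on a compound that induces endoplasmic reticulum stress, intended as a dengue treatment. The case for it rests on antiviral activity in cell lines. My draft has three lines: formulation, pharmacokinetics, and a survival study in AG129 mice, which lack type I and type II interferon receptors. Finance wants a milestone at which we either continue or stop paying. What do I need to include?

Survival alone would make a poor stopping rule. Trifluoperazine also works through ER stress in cell lines, and it inhibits dengue in C57BL/6 macrophages, yet it fails in AG129 macrophages and mice. It may need interferon signaling, or the two strains' genetic backgrounds may account for the gap. Our compound might go the same way, so its mechanism gives me no comfort.

I therefore need an earlier line for bone marrow-derived macrophages from both strains, each infected and given compound or vehicle. I'll cost viral RNA, infectious titers and viability, check that the virus grows, and score each strain against its own vehicle wells. A multiplicity of infection of 5 and 24 hours are reasonable starting points, with our concentration set by a pilot.

If AG129 cells respond, a survival failure at adequate exposure can stop the funding. If only wild-type cells respond, efficacy stays open and I'll need primary human cells, since normal mice clear dengue too quickly.

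I'm budgeting the macrophages first, reserving money for human cells, and making the survival study conditional.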